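How can an impaired mouse cling to an upside-down grid as long as a healthy one? Probably by staying still, hooking its hind feet and using its tail. A thin rod reveals what the grid conceals. When a test can be passed by other means, testing more animals may only make a misleading answer more precise.

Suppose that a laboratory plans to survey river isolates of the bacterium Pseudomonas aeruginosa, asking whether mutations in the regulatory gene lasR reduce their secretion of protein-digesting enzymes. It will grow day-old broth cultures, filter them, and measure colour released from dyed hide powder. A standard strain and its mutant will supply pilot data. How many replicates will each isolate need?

Hide powder may be as forgiving as the grid, with other enzymes acting as feet and tail, although that explanation remains untested. A calculation based on the standard pair could then promise a difference that many isolates never show, and their mutations would seem inconsequential.

In clinical strains, hide powder can miss the loss even though it works on the standard pair. River strains may behave likewise, so settle the assay before the sample size. Pilot several parent and mutant pairs, including river backgrounds, on the milk protein casein and on dyed elastin. Then choose enough replicates to separate parents from mutants on both, and classify the survey isolates by those two results.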